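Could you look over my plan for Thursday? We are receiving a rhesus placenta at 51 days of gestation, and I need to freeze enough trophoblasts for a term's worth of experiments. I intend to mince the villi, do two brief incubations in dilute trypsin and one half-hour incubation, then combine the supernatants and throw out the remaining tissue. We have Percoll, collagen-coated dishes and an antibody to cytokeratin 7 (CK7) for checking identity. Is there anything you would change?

Keep digesting that remaining tissue, because it probably holds most of your usable cells. Expect the first three harvests to be sparse, freeze badly and perhaps be under half pure. Later harvests can exceed 90% after purification, with little stroma.

1. At 37 °C, digest for 10 minutes in 0.1% trypsin and 10 minutes in 0.2%, both unshaken, then for 30 minutes in 0.2% with agitation. Hold these harvests apart.
2. Repeat the last digestion five times. After each, let the tissue settle, draw off the supernatant and add serum to 10%.
3. Pellet and combine those five harvests, then filter through gauze and nylon mesh.
4. Spin for 20 minutes over 30%/65% Percoll, wash the interface cells and freeze in 10% DMSO.
5. Culture a purified sample of each pool on collagen for 24 hours, then stain CK7, vimentin and nuclei together.

Order the vimentin antibody now, since the main early impurity carries both markers. Purity is 100 × (CK7-positive − double-positive) / total nuclei, and you want at least 90%. The best cutoff is uncertain, so if your trypsin lot is untried, assess all eight rounds individually before pooling.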